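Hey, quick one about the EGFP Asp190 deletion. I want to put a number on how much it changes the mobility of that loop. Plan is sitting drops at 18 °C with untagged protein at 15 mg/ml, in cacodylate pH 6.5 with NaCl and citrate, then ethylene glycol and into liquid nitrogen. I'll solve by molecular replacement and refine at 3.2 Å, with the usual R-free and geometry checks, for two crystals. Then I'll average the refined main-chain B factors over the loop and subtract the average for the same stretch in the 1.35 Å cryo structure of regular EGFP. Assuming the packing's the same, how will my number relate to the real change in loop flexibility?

A B factor describes how smeared out an atom's density is. That includes real motion, but also static disorder, lattice imperfections and model error. Crystals that stop diffracting at 3.2 Å generally have high overall B factors, very roughly 60 to 100 Å², against perhaps 10 to 20 Å² at 1.35 Å. At 3.2 Å you also have only about a thirteenth as many reflections for the same cell, so B factors must be grouped or tightly restrained, and their local values depend heavily on your refinement choices.

Your number will therefore have no dependable relationship to the change in loop flexibility. It will probably be positive by tens of Å², mostly reflecting the difference in overall crystal order, and it could come out that way even if the deletion stiffened the loop. Identical packing removes differences in lattice contacts but leaves that offset. Two crystals can agree because they share it, and good R-free and geometry won't reveal it. You can see it for yourself by doing the same subtraction on the barrel's core strands, which should also appear to have become much more mobile.

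Normalizing the loop's B factors to the rest of each structure, for example as Z-scores, removes much of the offset. With this resolution gap, though, I'd treat even that as a qualitative hint. For a useful crystallographic comparison, aim for mutant crystals diffracting to better than about 2 Å, refine them and a reference of similar resolution with the same protocol, and compare normalized values, which would describe relative disorder in the frozen crystals. If you want a number for mobility itself, measure backbone ¹⁵N NMR relaxation on both proteins under the same conditions, and use the 3.2 Å structure for the fold and the loop's approximate path.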